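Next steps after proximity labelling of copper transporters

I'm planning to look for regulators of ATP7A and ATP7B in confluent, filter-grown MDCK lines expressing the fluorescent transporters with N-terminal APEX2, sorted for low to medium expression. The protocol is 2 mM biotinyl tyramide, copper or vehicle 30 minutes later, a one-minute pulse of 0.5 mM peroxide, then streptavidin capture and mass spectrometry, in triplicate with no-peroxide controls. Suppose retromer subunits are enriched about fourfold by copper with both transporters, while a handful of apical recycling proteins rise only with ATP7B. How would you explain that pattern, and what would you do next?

The likeliest explanation is that copper moves both transporters from the trans-Golgi network into retromer-bearing endosomes, with ATP7B then entering an apical recycling route while ATP7A travels basolaterally. Retromer is a candidate shared regulator, and the apical proteins are candidates for ATP7B-specific sorting.

Could APEX2 have sent the transporters to the wrong compartments? That is unlikely here. Both generally tolerate N-terminal fusions, and expression is modest. A tag that trapped or scrambled them would hardly produce a copper-dependent shift with apical neighbours for ATP7B alone, which matches their normal destinations.

Labelling shows proximity, so the next step is to test function. Deplete VPS35 and the strongest two or three apical hits, with rescue controls. Use imaging and domain-selective surface biotinylation to follow Golgi exit, surface delivery and return after copper washout. I would expect retromer loss to impair recycling of both transporters, possibly diverting them to lysosomes, whereas losing a true apical regulator should disturb ATP7B and spare ATP7A. Co-immunoprecipitation can then test which hits associate physically.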